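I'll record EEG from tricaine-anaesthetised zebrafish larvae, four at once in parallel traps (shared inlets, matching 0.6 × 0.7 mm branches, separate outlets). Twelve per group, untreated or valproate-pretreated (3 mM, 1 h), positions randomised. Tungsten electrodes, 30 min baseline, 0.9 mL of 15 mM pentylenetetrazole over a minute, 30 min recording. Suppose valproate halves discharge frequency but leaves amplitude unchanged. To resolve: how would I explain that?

Discharge frequency reflects how often a network crosses the threshold for a synchronous burst, whereas amplitude reflects how many neurons join in and where the electrode sits. The two can change independently, provided that the apparatus has not produced the pattern.

One unseen cause could be uneven flow, giving larvae different convulsant exposure and tricaine washout. Each branch should receive about 225 µL and holds only 0.42 µL per millimetre, so a centimetre of channel is flushed roughly fifty times. Even half that flow would exchange the solution within seconds, which is negligible over 30 minutes. A near blockage would be needed, and with randomised positions it would not consistently affect the valproate group.

Tricaine also deserves thought because it blocks sodium channels and can dampen discharges. Both groups receive it equally, however, so it may influence absolute rates and the size of the drug effect, but it is unlikely to create a twofold difference by itself.

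A third possibility is that valproate shrinks events until half fall below the detection threshold, leaving the survivors apparently similar in size. That requires many events close to the cutoff. It is unlikely for convulsant discharges well above baseline noise, and would be apparent in the amplitude distributions.

The likeliest explanation is a real anticonvulsant effect on discharge initiation. Pentylenetetrazole weakens GABA-A inhibition, while valproate, through enhanced GABAergic signalling and reduced sodium and calcium channel excitability, makes the burst threshold harder to reach. Bursts that do begin are largely self-sustaining and recruit a similar population, so they occur half as often at about the same size. The result supports fewer discharges with no detectable amplitude change under these recording conditions, although it does not identify which molecular action is responsible.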